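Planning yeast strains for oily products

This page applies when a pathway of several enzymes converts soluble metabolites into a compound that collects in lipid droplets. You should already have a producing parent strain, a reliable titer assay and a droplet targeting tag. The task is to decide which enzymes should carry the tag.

A tagged strain's titer reflects substrate access, any damage from the fusion, and how much enzyme the droplet holds. Anchored proteins seem to compete for room, so tagging everything can yield far less than tagging one enzyme.

1. Rank substrates by preference for oil, since their enzymes stand to gain most. If unsure, subtract solvation free energy in water from that in triacylglycerol, correcting for ionization at cytosolic pH. The most negative ranks first.
2. Anchor only the leading enzyme, usually the last, so its effect is interpretable. Try both orientations, because direction can change titer.
3. Separately anchor the first enzyme facing the cytosol, where its substrate is. If you have just one kind of anchor, test every enzyme singly.
4. Verify placement by imaging and by blotting gentle lysates treated with proteinase K, which should spare inward cargo.
5. Combine only helpful fusions, because each occupies surface.
6. Measure combinations against both the parent and the best single fusion. Reports of a penalty are few and mixed, so your pathway needs its own check.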